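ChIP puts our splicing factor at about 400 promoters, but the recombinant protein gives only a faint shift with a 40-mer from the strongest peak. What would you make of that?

My first reading is that the factor reaches those promoters through nascent RNA or the transcription machinery. Formaldehyde captures indirect contacts, and many RNA-binding proteins shift DNA weakly, so both results could be right.

Co-purified bacterial RNA can mask DNA binding, though, so first compare RNase-treated and untreated protein, with an RNase-plus-probe control. Before believing a shift that stays faint, confirm the protein is soluble and RNA-free (stained gel, plus A260/280 after removing digestion products). A ratio much above 0.7 calls for a high-salt wash and a heparin or anion exchange step.

I would then titrate the protein, without RNase, against the duplex, each single strand and the corresponding sense RNA, with a known RNA target as a positive control. If that control fails, suspect the prep. An SR protein may need phosphorylation or eukaryotic expression. Strong binding to RNA supports recruitment by the transcript, whereas preference for one DNA strand suggests melted DNA or an R-loop. If scrambled DNA competes equally well, the faint shift is nonspecific.

In cells, run ChIP-qPCR at five or so peaks, with and without RNase before the immunoprecipitation. Loss of signal supports RNA tethering. Persistence suggests a protein partner or DNA contact, though crosslinking can mask RNA dependence.

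Highly active promoters also turn up as artefacts in many ChIP experiments, so confirm that the peaks fall after knockdown and compare equally expressed genes. Before ordering anything, look for public CLIP data and a motif centred on your summits. Without such a motif, your 40-mer could easily have missed the site.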